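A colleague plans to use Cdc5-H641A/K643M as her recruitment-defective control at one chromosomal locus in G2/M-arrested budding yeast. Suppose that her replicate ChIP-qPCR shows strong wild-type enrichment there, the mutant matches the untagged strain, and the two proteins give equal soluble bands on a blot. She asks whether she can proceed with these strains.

Mutating the phosphate pincer is the standard way to block polo-box docking, and its weakness is that displacement can be incomplete. At cohesin sites in G2/M, half or more of the signal remains, and a triple mutant such as W517F/V518A/L530A is needed to remove nearly all of it. At her locus, however, the mutant is already at the untagged baseline with normal protein abundance. A stronger allele would have no detectable recruitment left to remove. She should proceed with H641A/K643M as her control.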